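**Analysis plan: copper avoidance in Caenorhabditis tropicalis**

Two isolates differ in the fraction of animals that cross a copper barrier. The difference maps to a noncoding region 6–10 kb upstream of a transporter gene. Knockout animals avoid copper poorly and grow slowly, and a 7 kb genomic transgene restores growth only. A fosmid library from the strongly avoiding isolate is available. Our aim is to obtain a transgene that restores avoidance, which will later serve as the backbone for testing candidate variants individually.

**Span.** Our first injection will combine overlapping fosmids covering roughly 25–40 kb on each side of the transporter, including the whole of any neighboring gene containing the mapped region. The clones can recombine within arrays. We will keep the downstream flank long even though the variant is upstream. Mapping detects only differences between isolates, so a clone chosen merely to cover the gene and interval could omit essential invariant elements. Every variant tested in that backbone might then appear inactive.

**Genetic confirmation.** Before interpreting rescue, we will require independent alleles that impair avoidance and fail to complement.

**Groups.** Knockouts will receive the fosmid combination, each fosmid separately, the 7 kb construct or the fluorescent marker alone. Each fosmid will be used at about 10 ng/µL, and all mixtures will contain the same amount of marker.

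**Replication and scoring.** Each group will comprise at least three independent lines, with at least three assays per line. The line will be the unit of analysis. Barrier crossing will be compared with marker-only animals, because markers can alter behavior. Growth will be analyzed separately and will not count as evidence of restored avoidance.

**Decisions.** If only the combination restores avoidance, we will shorten each end independently and adopt the smallest span that still rescues. We will attribute rescue to the transporter only if disrupting it within the span removes the effect. If no mixture works, we will enlarge the span or use complex genomic carrier DNA before reconsidering the gene. Reporters that fail to restore avoidance will not support claims about the site of action.

**Limitations.** The starting distances derive from one locus in another species, where neither their minimality nor the separate need for each flank is established. Rescue by a long span could reflect either distant enhancers or protection from silencing.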